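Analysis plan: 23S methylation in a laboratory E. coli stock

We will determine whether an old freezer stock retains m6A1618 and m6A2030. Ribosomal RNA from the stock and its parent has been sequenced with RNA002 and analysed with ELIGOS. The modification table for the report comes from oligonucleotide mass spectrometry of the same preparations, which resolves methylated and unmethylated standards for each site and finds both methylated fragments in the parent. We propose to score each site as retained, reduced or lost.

Score both sites directly as proposed. Compare each methylated fraction with the parent's, and report loss, within detection limits, where only the unmethylated fragment appears. Absence misleads when an assay misses that particular site even in wild type. ELIGOS with RNA002, for example, normally misses m6A1618 while calling the RlmJ product m6A2030. Experience with that pattern is mixed across labs, so check the parental calls before citing the sequencing. Our table rests on mass spectrometry that detects both parental sites, so neither needs to be set aside as undetermined.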